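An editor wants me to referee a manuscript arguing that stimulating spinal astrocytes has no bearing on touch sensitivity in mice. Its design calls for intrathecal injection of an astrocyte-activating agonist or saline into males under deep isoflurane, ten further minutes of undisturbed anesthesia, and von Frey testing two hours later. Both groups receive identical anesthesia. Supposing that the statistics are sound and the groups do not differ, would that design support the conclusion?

A quick endorsement could turn a null under one dosing condition into a general claim that astrocytes do not affect touch. In male rats, activating spinal astrocytes through a Gq-DREADD causes mechanical hypersensitivity after awake dosing, but none after dosing under brief, deep isoflurane with the animals left untouched. That holds even though they have recovered before testing. The matched saline group therefore does not reassure me, since equal anesthesia cannot reveal an effect that has been prevented.

This manuscript involves mice, an agonist and spinal delivery, and any of those could change the outcome. I have grounds to ask for a check, though not to declare the result an artifact.

I will request a small experiment giving agonist or saline either awake or under the authors' anesthetic protocol. The awake mice could be dosed through previously implanted catheters and should move freely afterward. The authors should compare von Frey changes from baseline at about 1.5 and 4.5 hours, and show that the agonist activates the astrocytes. I will recommend major revision, with the claim restricted to anesthetized dosing until that comparison is supplied.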